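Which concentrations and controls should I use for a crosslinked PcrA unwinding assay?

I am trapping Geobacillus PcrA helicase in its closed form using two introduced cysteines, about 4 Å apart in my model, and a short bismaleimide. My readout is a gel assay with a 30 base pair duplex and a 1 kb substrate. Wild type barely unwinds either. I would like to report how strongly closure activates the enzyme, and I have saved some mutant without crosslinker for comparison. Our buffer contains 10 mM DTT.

Most people would load plenty of the untreated mutant, incubate it for a long time and call that the unlocked baseline. However, you should expect it to act locked already. Cysteines 4 Å apart can form a disulfide unaided, trapping the same conformation, and 10 mM DTT may leave it intact. With additive activities and equally effective locks, a locked fraction f limits apparent activation to 1/f, or twofold if half has oxidized.

1. Set up for a fast enzyme. Try 10–500 nM and sample within the first minute. At 40 base pairs per second, your kilobase would take about 25 seconds after loading. If it is blunt, you may need single-stranded DNA binding protein.

2. Make a good crosslinked reference. Maleimides need free thiols, so reduce thoroughly, remove the reductant and add linker at once.

3. Assay untreated mutant, crosslinked mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. This step matters most. DTT does not cut the bismaleimide, so a loss confined to untreated mutant indicates a disulfide, while losses everywhere suggest general inhibition.

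4. Plot untreated activity divided by crosslinked activity, and take the lowest concentration and shortest incubation that reach a low plateau. An untested starting point is 100 mM DTT at pH 8 for 30–60 minutes at room temperature.

5. Hold both samples at the chosen concentration during unwinding, because dilution or desalting can allow relocking. If the assay suffers, use a single-cysteine variant in the same background. You could also cap the reduced cysteines, using that variant to check that capping is harmless.

6. Confirm the redox state in the final assay buffer. Acid-quench, alkylate under denaturing conditions, and use mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Activity may only drop above roughly 50 mM. That guide comes from one helicase in amplification reactions, normally run at 65 °C, and the disulfide was inferred, so find your own threshold.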